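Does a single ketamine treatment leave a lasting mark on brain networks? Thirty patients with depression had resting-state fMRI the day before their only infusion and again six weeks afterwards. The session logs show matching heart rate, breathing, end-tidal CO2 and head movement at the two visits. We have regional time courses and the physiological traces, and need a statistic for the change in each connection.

Model each regional time course as y = s + Xb + e, where s is neural signal, X holds measured nuisance terms and e is leftover noise. After regression, and assuming independence, the covariance between regions is approximately C_s + C_e. The change between visits is therefore ΔC_s + ΔC_e.

During an infusion, altered physiology and movement can make ΔC_e large enough to reverse the apparent change. That calls for comparing pipelines with and without independent component denoising. Here the second scan came six weeks later, long after the drug had cleared, and physiology and movement match. There is no acute drug artefact to separate, so ordinary regression is appropriate.

Fill X with 24 motion terms, tissue signals and physiological regressors. High-pass X and y identically at 0.01 Hz, regress, and correlate the residuals. Because a correlation's sampling variance depends on its size, stabilise it with Fisher's transform:

d = atanh(r_followup) − atanh(r_baseline).

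Across n patients, calculate t = mean(d) / (SD(d)/√n), with n − 1 degrees of freedom. Control the false discovery rate over connections, and report BOLD connectivity changes between visits. Attributing them to treatment would require a control group.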